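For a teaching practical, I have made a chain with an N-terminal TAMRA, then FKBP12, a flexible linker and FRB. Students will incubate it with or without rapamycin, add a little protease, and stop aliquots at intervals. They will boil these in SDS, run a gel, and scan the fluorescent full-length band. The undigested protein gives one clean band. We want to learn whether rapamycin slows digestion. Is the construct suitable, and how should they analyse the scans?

A quick verdict that the domains are in the wrong order would cost you a needless round of cloning. Order matters when the readout is brightening caused by binding relieving tryptophan quenching. For that purpose, you would put FRB, with its four tryptophans, directly after a single N-terminal dye.

Your samples are boiled in SDS before they are read. The complex has come apart by then, so intact chains should be equally bright whether or not they once held rapamycin. The dye simply reports how much full-length protein remains. Use the construct you have.

Give both reactions the same protein, protease and solvent concentrations, and include a control without protease. Stop digestion with a suitable inhibitor before boiling. Load equal volumes and scan below detector saturation.

Have students subtract local background and divide each full-length band by its own time-zero band. They can then plot the fraction remaining against time and, if the decay is roughly exponential, fit a half-life. A reproducibly longer half-life with rapamycin indicates protection.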